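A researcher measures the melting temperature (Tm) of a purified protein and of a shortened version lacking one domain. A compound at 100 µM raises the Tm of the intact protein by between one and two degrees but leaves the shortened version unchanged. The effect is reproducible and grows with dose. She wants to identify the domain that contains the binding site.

**Why is the missing domain not necessarily the answer?**

It may simply offer hydrophobic surface to which many molecules stick weakly. A detergent can produce the same reproducible, dose-dependent pattern without a specific site.

**Which control should she add, and how is it read?**

She should run 100 µM CHAPS on every construct beside compound, vehicle, and a known ligand, matching buffer and DMSO. She then compares replicate values of ΔTm = Tm(additive) − Tm(vehicle). Matching compound and detergent patterns leave the site unproven. Detergents can raise or lower Tm, and labs report differing results, so she must check the sign and size herself.

**What would justify naming the domain?**

She needs independent, saturable binding that agrees with the construct comparison. Surface plasmon resonance responses should plateau with concentration C, following R = Rmax × C/(Kd + C). For one site, Rmax should be at most the immobilized protein response times the compound-to-protein molecular weight ratio. Calorimetry can check stoichiometry. Without saturation, she can claim only a domain-dependent interaction.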